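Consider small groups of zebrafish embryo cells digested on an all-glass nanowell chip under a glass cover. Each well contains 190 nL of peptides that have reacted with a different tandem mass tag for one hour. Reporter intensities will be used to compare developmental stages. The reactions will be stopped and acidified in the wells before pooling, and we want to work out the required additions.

A reporter identifies its sample only if leftover tag is consumed before pooling, so each well needs a quencher. Hydroxylamine followed by formic acid can cause bubbles and darkening inside polydimethylsiloxane (PDMS), which calls for an hour with Tris instead. These wells are glass, so ordinary hydroxylamine is appropriate.

Adding volume v of stock concentration S to volume V gives concentration C = Sv/(V + v). Therefore, v = VC/(S − C). Reaching 0.25% from 5% hydroxylamine takes 10 nL. Mix, wait 15 minutes, add 200 nL of 10% formic acid to reach 5%, and pool.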